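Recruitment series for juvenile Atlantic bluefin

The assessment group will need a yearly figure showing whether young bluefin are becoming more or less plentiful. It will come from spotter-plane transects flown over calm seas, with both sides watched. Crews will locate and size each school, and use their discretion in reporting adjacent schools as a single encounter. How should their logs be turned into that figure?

An index hastily corrected for declining encounters could count some recruits twice. Bluefin encounters can become fewer and larger with distance while overall schools and biomass hold level, which I suspect reflects crews subdividing close clusters and pooling distant ones.

1. Plot total schools and biomass in equal-width distance bands before modelling, since regrouping alters neither.
2. Bootstrap transects, because noise can hide a decline. Declining totals require a tighter cutoff or a detection function.
3. If the intervals exclude a meaningful decline, build the first relative series as a strip transect, dividing uncorrected biomass in the level range by the area covered.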